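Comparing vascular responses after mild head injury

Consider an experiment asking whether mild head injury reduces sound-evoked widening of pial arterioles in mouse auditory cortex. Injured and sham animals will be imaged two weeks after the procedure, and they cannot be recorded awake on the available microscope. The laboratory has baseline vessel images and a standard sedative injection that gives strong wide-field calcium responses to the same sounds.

Strong calcium responses do not show that vessels can respond. Chlorprothixene, a common imaging sedative, can leave those signals nearly normal while almost abolishing dilation, concealing any injury effect. Omit it entirely and maintain both groups on about 1% isoflurane. Dilation is then preserved or enhanced but arrives later, so set the peak window from anaesthetised pilots. Avoid exceeding roughly 1.5%, where blunting is reported. Because the evidence is limited and laboratories disagree, first establish that sham arterioles widen clearly more after sound than during silence.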